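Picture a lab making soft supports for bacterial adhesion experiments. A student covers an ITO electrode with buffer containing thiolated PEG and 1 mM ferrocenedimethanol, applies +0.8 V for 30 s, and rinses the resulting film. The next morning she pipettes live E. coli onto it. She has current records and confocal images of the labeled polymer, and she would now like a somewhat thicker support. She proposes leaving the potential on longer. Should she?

Yes, she should. Some of you heard "E. coli" and "one millimolar" and wanted to raise the concentration, so let us recall when that is necessary. When living bacteria are suspended in the mixture during deposition, they probably intercept the oxidized mediator and reduce it. The electrode oxidizes it again, and the charge keeps climbing while few crosslinks form. Under those conditions, below about two millimolar, running longer does little good.

Now, when do her bacteria arrive? They arrive the next morning. While the current flows, there are no cells to compete with the thiols, and that threshold does not apply to a cell-free mixture.

So she proceeds in the ordinary way. She keeps her concentration and potential, tries 60, 90 and 120 seconds, and integrates each current trace to obtain the charge. She rinses the films, measures their depths and plots depth against charge. She should not expect twice the time to give twice the thickness, because diffusion slows growth. She simply reads the setting she needs from her curve.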